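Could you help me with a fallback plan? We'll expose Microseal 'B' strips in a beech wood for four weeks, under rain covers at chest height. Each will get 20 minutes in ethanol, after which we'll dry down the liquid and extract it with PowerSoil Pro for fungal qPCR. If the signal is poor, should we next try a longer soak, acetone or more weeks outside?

All three options still depend on getting the sample off its collector before extraction begins. When a step like that passes on almost nothing usable, collecting more does little good, and a processing failure looks like a sparse catch.

Your ethanol soak is such a step. With spores on adhesive film it can abolish amplification, and neither acetone nor a two-hour soak can be counted on to restore it. Nobody knows why. You could spend the season lengthening exposures that were already adequate.

Put the strip itself in the bead tube, preferably from the outset. Your film's adhesive withstands beating, so expect roughly the yield of directly pipetted spores. Fold a 3 × 1 cm piece loosely so that beads can reach the sticky face, and add 800 µL of lysis buffer. Run three 45-second cycles at 4.5 m/s with 15-second pauses, cool on ice, and repeat both beating and cooling. Then finish the kit, eluting in about 36 µL.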